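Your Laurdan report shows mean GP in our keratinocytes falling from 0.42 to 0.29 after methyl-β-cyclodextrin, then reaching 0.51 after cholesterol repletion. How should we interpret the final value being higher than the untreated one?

The likeliest explanation is that repletion overshot, leaving more membrane cholesterol than the cells started with. This is common with cholesterol-loaded cyclodextrin. Higher GP indicates tighter lipid packing, so the fall and rise fit a cholesterol effect, although GP does not measure cholesterol directly.

1. Check that the 0.09 excess holds across independent replicates with identical temperature, settings and calibration.
2. Measure cholesterol per unit protein in all three groups. If it is not elevated, compare plasma membrane regions separately, since internal membranes influence mean GP.
3. To restore baseline packing, try halving the repletion time or concentration, aiming for a GP near 0.42. In some systems, though not all, cyclodextrin also removes phosphatidylcholine and sphingolipids, which added cholesterol may mask, so measure those before attributing the changes to cholesterol alone.

If the excess is confirmed, describe these cells as cholesterol-enriched, since their functional responses may overshoot too.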